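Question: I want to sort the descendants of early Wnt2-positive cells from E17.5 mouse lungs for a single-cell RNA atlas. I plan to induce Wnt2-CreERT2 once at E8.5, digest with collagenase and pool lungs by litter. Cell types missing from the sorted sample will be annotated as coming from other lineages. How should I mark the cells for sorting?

Best answer: Your annotation treats whatever gets marked as a stand-in for the whole lineage. When a label reaches only part of a population, anything made by the remainder drops out of the record, however convincing the labelled part looks.

Plasmids electroporated from an adult mouse's brain ventricle are a good example. They mark plenty of cells but almost none of the stem cells that grow into spheres in culture, probably because the route favours the ventricle's lining.

Your bottleneck is whether the reporter recombines during one short spell of Cre activity. Descendants of progenitors that fail to switch will go into the waste tube, and your atlas could assign them another ancestry.

Brightness won't tell you how often this happens. With Wnt2-CreERT2, the dim R26R-EYFP commonly labels over ten times as many lung cells as mTmG, although both sit at Rosa26. The reason is unknown. Capillary endothelium, a true descendant, can seem absent with mTmG.

Plan on EYFP. First cross driver heterozygotes to EYFP/mTmG mice, and measure labelled cells as a fraction of live cells, comparing reporters within each of several litters. Compare the endothelial share of labelled cells too, and annotate anything still missing as unresolved.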